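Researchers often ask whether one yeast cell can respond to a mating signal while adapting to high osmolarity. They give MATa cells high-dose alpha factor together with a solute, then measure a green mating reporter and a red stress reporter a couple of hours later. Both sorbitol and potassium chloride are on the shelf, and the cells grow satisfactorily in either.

**Which solute is the better default?**

Choose KCl. Alongside 10 µM pheromone, expect 1 M sorbitol to kill roughly a third of cells in two hours, about five times as many as 0.75 M KCl.

**Why would losing cells change the conclusion?**

They remain in the sample and can fluoresce red, resembling cells that chose only the stress response.

**Is satisfactory growth enough reassurance?**

No, because it tests just one stimulus, and combined survival may vary by strain. Count methylene-blue-positive cells after both stimuli, and exclude dead cells using a reporter-independent criterion.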